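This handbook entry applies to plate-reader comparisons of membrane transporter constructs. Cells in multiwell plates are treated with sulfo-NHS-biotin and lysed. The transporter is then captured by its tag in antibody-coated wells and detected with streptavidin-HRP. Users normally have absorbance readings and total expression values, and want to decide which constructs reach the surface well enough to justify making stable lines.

1. Check each construct's model for exposed extracellular lysines, because without them even delivered protein can read low.
2. Require a known surface-localized version to read well above an ER-retained one. Use your own construct, since orthologs can label differently.
3. If either check fails, use confocal colocalization with a plasma membrane marker, which needs no lysines. Divide marker intensity in pixels passing both channels' thresholds by all above-threshold marker intensity.
4. Pursue only large differences, and confirm them by membrane fractionation against the retained control, because overlap cannot establish insertion.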